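Two separate contacts fasten the tail of the protein vinculin to its head. Weaken one, and vinculin stays too closed to form droplets with its partner, talin. Weaken both, and droplets form. Wherever either of two things suffices, testing them individually understates each.

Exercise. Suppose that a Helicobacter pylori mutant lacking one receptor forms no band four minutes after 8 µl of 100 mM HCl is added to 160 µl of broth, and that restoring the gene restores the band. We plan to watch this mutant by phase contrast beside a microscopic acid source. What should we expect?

Solution. The mutant has lost one element of several, and a function persists as long as a sufficient alternative remains. Receptors correspond to vinculin's contacts, and escape to staying closed. In this species, abolishing escape takes the loss of two receptors, so expect the mutant to flee. Calling it acid-blind would misassign the sensor.

Why, then, is there no band? Vinculin can't answer that. The bolus can lower pH throughout the chamber, and the band probably reflects behaviour in that altered medium. Complementation ties the gene to banding without tying it to gradient sensing.

Base the assignment on immediate escape at constant bulk pH. Set a needle of 25–100 mM HCl to about 0.4 picolitres per minute, and compare swimmer counts before insertion with those over the next 10–30 seconds. Run wild type, single deletions and double deletions, including pairs that leave this receptor intact, to find which combination stops the retreat.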